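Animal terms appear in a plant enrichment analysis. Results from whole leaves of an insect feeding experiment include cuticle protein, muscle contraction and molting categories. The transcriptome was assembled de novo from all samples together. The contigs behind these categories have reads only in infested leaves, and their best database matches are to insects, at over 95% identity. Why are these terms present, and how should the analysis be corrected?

The terms come from insect RNA in the infested leaves. Eggs, small larvae or other insect material were harvested with the tissue and assembled alongside the plant transcripts. Because those contigs are absent from controls, they appear strongly induced and dominate the enrichment.

Remove them and repeat the analysis from the counts onward, since deleting the animal terms alone leaves insect housekeeping genes inflating categories such as translation.

1. Classify all contigs with DIAMOND against a broad database such as NCBI nr. Remove those assigned to insects or their microbes, and flag unassigned contigs found only in infested leaves. Don't filter on expression pattern alone, because real defense genes can behave the same way.
2. If the insect or a close relative has a genome, map reads against plant and insect references together, then reassemble without the insect reads to reduce chimeras. If a good plant genome exists, use it instead of the assembly.
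3. Quantify with insect sequences retained as decoys, then normalize and test only the plant genes. Check each library's insect fraction, as heavily affected samples will have less plant depth.
4. Rerun enrichment with expressed plant genes as the background. Jasmonate, wounding or salicylate responses are a useful sanity check, depending on the feeder.

Keep the insect contigs separately, since their share of reads gives a rough measure of insect load per sample.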